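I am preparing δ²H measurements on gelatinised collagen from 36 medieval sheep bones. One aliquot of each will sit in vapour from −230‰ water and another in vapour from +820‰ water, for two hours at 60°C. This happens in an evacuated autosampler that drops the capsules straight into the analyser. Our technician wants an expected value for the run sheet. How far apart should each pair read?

Most people would take the published 17–25% exchangeable hydrogen, perhaps halved for gentle heating. Even halved, it overshoots. Those figures come mostly from offline work, where re-adsorbed moisture may inflate them. With your online system, expect about 6%, or roughly 5–10%.

Multiply that by the gap between your waters: 0.06 × 1050‰ gives 60–65‰. Put that on the sheet, with about 50–105‰ as plausible. Results from other laboratories are mixed, so check your first pairs by dividing each separation by 1050α, where α is your stated fractionation factor.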